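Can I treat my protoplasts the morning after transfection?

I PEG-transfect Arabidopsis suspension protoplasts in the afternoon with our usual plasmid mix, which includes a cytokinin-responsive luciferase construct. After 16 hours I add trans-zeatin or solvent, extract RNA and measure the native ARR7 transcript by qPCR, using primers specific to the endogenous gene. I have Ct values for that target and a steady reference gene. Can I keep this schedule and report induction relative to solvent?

Best answer: Yes, keep it. An overnight rest causes trouble when the readout is light from a transfected reporter. Luciferase made without hormone builds up and probably hides the new synthesis, which is why those assays start about 6 hours after transfection. You are measuring an endogenous transcript, so stored luciferase contributes nothing to your signal, and the cells' own genes still respond after 16 hours. Subtract the reference Ct from the target Ct in each sample, take treated minus solvent to get ΔΔCt, and report 2^(−ΔΔCt), provided both primer pairs amplify efficiently.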